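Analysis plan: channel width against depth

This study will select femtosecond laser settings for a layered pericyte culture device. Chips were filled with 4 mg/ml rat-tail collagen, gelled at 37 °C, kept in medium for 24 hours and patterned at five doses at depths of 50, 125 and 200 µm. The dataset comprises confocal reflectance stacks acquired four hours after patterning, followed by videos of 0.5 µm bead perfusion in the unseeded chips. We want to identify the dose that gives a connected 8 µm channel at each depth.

The essential step is to relate width to dose separately for each depth. Horizontal channels become narrower deeper in the gel, so pooling the layers would give misleading settings.

Width measurements can be deceptive when collagen is patterned directly after gelation, because bubbles briefly prop open channels that later close. These chips had a full day in medium beforehand, and imaging took place beyond the roughly two hours for which bubbles may persist. We will therefore take the measured lumens at face value, with no further waiting or gel-age experiment.

We will measure cross-sections at evenly spaced positions, average them within each channel, and summarise each dose and depth across chips. Relative dose will be calculated as power divided by scan speed, with optics unchanged. A channel will count as connected if beads traverse its whole length. Tracks about a micron wide or less will be classed as below the cavitation threshold. For each layer, we will select the dose that comes closest to 8 µm while consistently passing beads.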